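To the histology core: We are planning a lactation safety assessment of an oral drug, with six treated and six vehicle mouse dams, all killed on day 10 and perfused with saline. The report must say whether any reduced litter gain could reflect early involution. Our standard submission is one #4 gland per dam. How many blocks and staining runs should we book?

Differences in lactation stage are the usual worry, but your single collection day removes that one.

Before counting blocks, notice that your report makes a claim about several organs from a specimen of one. Where each can shut down separately, examining one can miss the very failure that lowers their combined output. Litter gain depends on five gland pairs, so twelve normal #4 blocks might wrongly clear your drug.

Thoracic #3 glands can involute while #4 markers in the same mouse remain normal. This is known from just one mutant line, without an explanation, and your drug may or may not do likewise.

Please book 24 blocks, a #3 and a #4 from each dam, with spares for abnormal glands and matching controls. Freeze the opposite sides separately. Allow one balanced run each for H&E, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein, covering both positions. Compare treatments within position, keeping six dams per group as your sample size.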